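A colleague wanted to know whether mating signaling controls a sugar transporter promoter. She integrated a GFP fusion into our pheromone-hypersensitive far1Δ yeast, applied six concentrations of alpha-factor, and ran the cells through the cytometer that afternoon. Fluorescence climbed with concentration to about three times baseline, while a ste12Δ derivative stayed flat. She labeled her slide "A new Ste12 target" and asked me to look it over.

The label is premature. Even constitutive reporters can brighten three- to fourfold in such strains, despite the FAR1 deletion, and that general boost also follows dose and needs Ste12. Her observations fit either explanation.

She should repeat the series alongside reporter-free cells and same-locus PGK1 and TDH3 promoter fusions. With shmoos inside the gate, she should subtract each treatment's autofluorescence, divide by linear side scatter, and recompute the fold changes. If the controls settle near one while her candidate remains clearly higher, she has a case for induction worth testing by mRNA measurement.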